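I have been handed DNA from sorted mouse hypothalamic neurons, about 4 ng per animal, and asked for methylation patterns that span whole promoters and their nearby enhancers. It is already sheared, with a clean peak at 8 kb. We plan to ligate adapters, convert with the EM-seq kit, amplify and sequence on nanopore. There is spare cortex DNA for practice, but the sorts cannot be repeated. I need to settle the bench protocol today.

What limits me is how many strands reach PCR whole. A single break between the adapters loses the molecule, and 8 kb offers plenty of places to break. The kit's denaturation, 20% formamide at 85 °C, would work, but with less library and more duplicates, probably through heat damage. Extra cycles would only copy the survivors.

I will let formamide do more of the melting. Each percentage point lowers the melting temperature by roughly 0.6 °C, so about 67% easily covers a 5 °C drop.

After TET2/BGT protection and bead cleanup, I will elute in 6.6 µL, add 13.4 µL formamide, heat at 80 °C for 10 minutes and chill immediately. Deamination reagents go straight in, to 100 µL, because APOBEC tolerates the remaining 13.4% formamide. Then I will purify, amplify with KOD One and remove short products with 0.85 volumes of ProNex beads.

The complexity gain is less certain than the yield gain, so I will rehearse both conditions on cortex DNA, comparing duplicates at equal depth. Neurons carry real non-CpG methylation, so I will judge conversion from unmethylated lambda.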